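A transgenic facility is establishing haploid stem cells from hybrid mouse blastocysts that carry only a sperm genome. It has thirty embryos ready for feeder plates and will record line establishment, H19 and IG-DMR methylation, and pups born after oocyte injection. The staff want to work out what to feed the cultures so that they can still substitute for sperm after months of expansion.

Pup yield depends on methylation inherited from sperm and copied at each division. Once lost, it does not return. Even with Src inhibition replacing MEK inhibition, prolonged growth in serum medium erodes it, so exposure must be brief. Yet outgrowths begun without serum fail to passage, so exposure must cover establishment.

The schedule follows. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF constant. Plate in DMEM with 15% serum, then switch permanently to serum-free N2B27 after one or two passages. Few lines support this, so bisulfite-sequence both regions early and late.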